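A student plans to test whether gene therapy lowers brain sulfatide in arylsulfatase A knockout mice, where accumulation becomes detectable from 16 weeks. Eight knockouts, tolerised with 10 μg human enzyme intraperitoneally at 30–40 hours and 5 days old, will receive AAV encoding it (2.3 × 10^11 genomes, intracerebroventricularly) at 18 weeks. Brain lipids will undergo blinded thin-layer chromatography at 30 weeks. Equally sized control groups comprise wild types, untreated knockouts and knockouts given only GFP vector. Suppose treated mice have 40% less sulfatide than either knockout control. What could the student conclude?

The student could conclude that the gene therapy lowers brain sulfatide in these mice, by about 40% at 30 weeks, provided the difference is clear against the variation between animals.

The untreated knockouts show how much sulfatide accumulates without intervention. The GFP group has just as much, so surgery and vector exposure do not explain the reduction, which points to the encoded arylsulfatase A. Blinding protects against biased reading of the plates.

The treated mice also received active enzyme as newborns, so could that account for their lower sulfatide? It would have to persist in the brain for months, or remove a large early store of lipid. Neither is plausible. The enzyme lasts for days, little of an intraperitoneal dose reaches the brain, and the last injection came about 15 weeks before accumulation becomes detectable. At five days old, most myelin and its sulfatide have yet to be made. Those injections serve to prevent an immune response to the human protein and cannot reasonably explain a 40% difference some 29 weeks later.

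Comparison with the wild types will show how complete the correction is. A single endpoint does not separate clearance of stored lipid from slower accumulation, so the finding is best stated as follows: AAV delivery of arylsulfatase A at 18 weeks, after storage has begun, substantially reduces the brain sulfatide burden twelve weeks later.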